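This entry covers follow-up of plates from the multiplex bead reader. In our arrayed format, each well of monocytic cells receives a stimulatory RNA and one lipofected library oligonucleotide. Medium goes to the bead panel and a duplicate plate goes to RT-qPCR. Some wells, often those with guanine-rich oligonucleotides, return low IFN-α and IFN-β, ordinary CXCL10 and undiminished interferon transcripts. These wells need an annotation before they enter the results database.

1. Mark them as unresolved. CXCL10 can escape a global translational shutdown, so a normal signal on its bead does not certify the well.

2. Repeat at larger scale with untreated cells and a stimulated, equal-mass control whose terminal guanines are replaced by thymines. Measure viability, because the panel can hide serious stress.

3. Triage at about six hours with 1 µg/ml puromycin for ten minutes. Immunoblot for puromycin against total protein staining, since weak incorporation reveals reduced overall synthesis.

4. Run the decisive test at about eight hours. Add 100 µg/ml cycloheximide to hold ribosomes in place, and fractionate cytosolic lysate on 10–50% sucrose. Polysome loss at 254 nm indicates shutdown.

5. Resolve individual transcripts, which the blot cannot do. Add equal foreign RNA to four fractions before extraction to correct for recovery. After RT-qPCR, express each 2^(Ct_spike − Ct_target) as a share of that transcript's total.

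6. Record shutdown with escape if polysomes fall, IFNB1 lightens and CXCL10 grows heavier. If translation is intact, test secretion, stability and bead assay interference, which remain possible causes.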